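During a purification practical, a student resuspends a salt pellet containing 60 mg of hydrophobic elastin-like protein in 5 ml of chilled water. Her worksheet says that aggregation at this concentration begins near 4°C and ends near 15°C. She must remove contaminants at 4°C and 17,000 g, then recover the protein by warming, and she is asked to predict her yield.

**Will the cold spin pellet everything?**

No. Aggregation is only beginning, so most product should remain in the supernatant.

**How long should she spin?**

She should start at 2 minutes and extend only if contaminants persist, because aggregates keep settling. Roughly 50 mg may remain after a brief spin, against 40 mg after half an hour. These estimates rest on one construct, so she should check both fractions on a gel.

**Should she add urea to reduce losses?**

She should shorten the spin first. At 4 M, urea can stop warming from precipitating the product.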